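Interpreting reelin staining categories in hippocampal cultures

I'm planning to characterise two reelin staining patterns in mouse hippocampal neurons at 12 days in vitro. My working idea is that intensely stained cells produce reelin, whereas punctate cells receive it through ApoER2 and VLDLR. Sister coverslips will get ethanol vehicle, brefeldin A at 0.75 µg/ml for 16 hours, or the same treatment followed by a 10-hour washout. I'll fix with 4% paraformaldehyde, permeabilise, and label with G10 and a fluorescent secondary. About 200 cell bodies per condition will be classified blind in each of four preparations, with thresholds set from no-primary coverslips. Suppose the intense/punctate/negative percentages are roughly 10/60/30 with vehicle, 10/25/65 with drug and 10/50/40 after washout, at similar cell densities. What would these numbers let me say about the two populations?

Blocking secretion should leave reelin inside the cells that make it while gradually depleting cells that import it. Here the intense fraction holds at 10%, while 35 percentage points move from punctate to negative and 25 return after washout.

Brefeldin A also disturbs receptor delivery and endosomal traffic, so puncta could disappear because uptake fails. Sixteen hours is unlikely to abolish receptor expression in over half the punctate cells, but it could substantially reduce surface receptors. This matters especially if reelin already in the medium remains during treatment. However, reduced supply and reduced uptake both imply that the puncta contain imported reelin. The effect obscures which step was blocked without undermining the recipient interpretation.

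The drug also collapses the Golgi into the endoplasmic reticulum, so puncta in weak producers could disperse below threshold. That would have to outweigh 16 hours of retained synthesis in most punctate cells. It remains possible, particularly if stress slows translation, but producers would more likely stay positive or brighten, and no cells are added to the intense class.

Toxicity or handling would have to remove staining selectively and reversibly. Stable density and substantial recovery argue against cell loss, while ethanol is matched by the vehicle. Fixation, permeabilisation and labelling are shared across conditions, and although permeabilisation means surface and internal puncta are counted together, it should not create this pattern.

The numbers would therefore support the working model: a stable minority of probable producers, and a larger population whose staining depends reversibly on membrane traffic, most likely because it acquires secreted reelin. They would not identify ApoER2 or VLDLR, or show that reduced secretion alone caused the loss. Blocking uptake with receptor-associated protein, followed by receptor knockdown, would test the route, and Reln in situ hybridisation would confirm the producers.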